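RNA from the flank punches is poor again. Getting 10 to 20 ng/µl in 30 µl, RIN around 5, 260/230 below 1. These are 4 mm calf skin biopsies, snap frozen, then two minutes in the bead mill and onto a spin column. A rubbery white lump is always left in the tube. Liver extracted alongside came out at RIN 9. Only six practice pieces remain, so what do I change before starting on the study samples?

Change the disruption first. The white lump is intact dermal collagen, and its RNA is either trapped or degrading as it thaws. The good liver result largely clears your reagents.

Keep each punch frozen, crush it to powder in a pulveriser chilled with liquid nitrogen, and tip it straight into 1 ml of TRIzol. Mill with a 5 mm steel bead for two or three rounds of a minute at 25 to 30 Hz, cooling between them. Without a pulveriser, cut 20 µm cryosections into the reagent. Spin out debris at 12,000 g for ten minutes at 4°C, separate with chloroform, and load the aqueous phase, mixed with ethanol, onto your column.

The low 260/230 probably reflects guanidine carryover in dilute RNA, so add an extra final wash and a dry spin. Include on-column DNase.

Try two practice pieces this way, and two powdered and run through a fibrous tissue kit with proteinase K. Confirm the winner on the last two, aiming for no lump and a RIN around 7 or better.

If yield rises but RIN stays at 5, suspect delayed freezing or a thaw in storage, and check whether the study samples share that history. Such RNA usually still works for qPCR with amplicons under 150 bp, or sequencing with ribosomal depletion.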